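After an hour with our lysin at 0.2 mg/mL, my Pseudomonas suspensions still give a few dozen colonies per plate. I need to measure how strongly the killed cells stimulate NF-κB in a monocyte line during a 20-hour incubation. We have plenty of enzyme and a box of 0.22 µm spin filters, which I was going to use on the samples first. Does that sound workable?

Eliminate the survivors with more lysin, a longer exposure or fewer bacteria, and assay the product unfiltered. A spin filter can take out the stimulus along with the living cells, leaving an active sample indistinguishable from buffer. Enzyme-bound aggregates are the suspected reason, although support is limited and trapping has not been shown directly.

Pilot the stronger treatments on washed cells in endotoxin-free buffer. Pick one for which 100 µL, plated after neutralizing the lysin, produces no colonies following at least overnight incubation at 37°C. Repeat that check on each fraction you assay.

Reserve whole lysate, as pelleting might also cost you activity. Split the supernatant and filter half, purely to see what your preparation loses. Mix each fraction well and add 20 µL to roughly 50,000 monocytes in 180 µL, with antibiotics that cover your strain. Run triplicate dilutions, include buffer, lysin alone and a known agonist, and check viability.

Report the least processed fraction if they disagree. Should persistent survivors make filtering unavoidable, state that your figure may underestimate total activity.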